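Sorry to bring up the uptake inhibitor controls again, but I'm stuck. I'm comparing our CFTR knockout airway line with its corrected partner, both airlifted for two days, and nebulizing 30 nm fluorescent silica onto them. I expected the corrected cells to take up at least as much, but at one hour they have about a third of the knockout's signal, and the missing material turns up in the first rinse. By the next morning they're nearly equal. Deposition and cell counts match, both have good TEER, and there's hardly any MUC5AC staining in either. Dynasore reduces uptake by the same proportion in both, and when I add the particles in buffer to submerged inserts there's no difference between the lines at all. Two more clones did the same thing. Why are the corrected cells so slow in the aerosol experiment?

The corrected cells probably have more apical liquid. CFTR drives fluid secretion, so the same deposit is diluted and more stays suspended and rinsable, whereas the knockout's thin film concentrates it against the membrane. Submerging erases that difference, and your dynasore result suggests shared uptake machinery.

1. Measure liquid depth by confocal XZ scanning with fluorescent dextran under perfluorocarbon.
2. Aspirate both lines and add the same small volume, around 10 µL/cm², immediately before nebulizing. The gap should shrink.
3. Treat corrected cells with 10 to 20 µM CFTRinh-172 from airlift, which should make them more like the knockout.

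If depths match, check surface pH, since bicarbonate secretion could alter silica binding, and repeat with matched buffering. You can skip further endocytosis inhibitors and compare uptake under matched liquid volumes.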